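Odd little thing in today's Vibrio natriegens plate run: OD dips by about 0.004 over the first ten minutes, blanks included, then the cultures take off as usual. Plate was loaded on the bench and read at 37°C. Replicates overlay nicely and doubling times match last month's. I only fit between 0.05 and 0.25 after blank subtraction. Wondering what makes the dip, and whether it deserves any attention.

The dip is almost certainly the plate warming from bench temperature to 37°C, and it needs no attention. Since the blanks do it too, the cause is physical. Warming slightly changes the meniscus and the optical properties of the medium, while any faint mist or tiny pipetting bubbles can clear over the same few minutes.

A shift of 0.004 that ends before your fitting window won't affect the doubling times, as your agreement with last month suggests. Just subtract the blanks at each time point, or use their average after the dip, so that the first reading doesn't set your baseline. If you ever need clean early readings for lag times, prewarm the plate and medium. Otherwise, carry on as you are.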